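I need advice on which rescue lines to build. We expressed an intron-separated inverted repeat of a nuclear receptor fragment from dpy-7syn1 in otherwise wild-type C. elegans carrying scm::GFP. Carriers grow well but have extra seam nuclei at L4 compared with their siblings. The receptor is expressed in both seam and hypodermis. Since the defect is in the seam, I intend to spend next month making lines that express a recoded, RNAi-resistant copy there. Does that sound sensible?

Your driver is dpy-7syn1, so the seam may still have its receptor. Hypodermal hairpins of this design can silence strongly while leaving seam GFP visibly intact, even with systemic RNAi working. This variant also lacks native dpy-7's weak activity in dividing seam cells. Your leading hypothesis should be that the hypodermis needs the receptor to control seam number, which makes hypodermal rescue the priority.

Check confinement before committing the month. The evidence does not exclude modest seam knockdown, and other groups do find spread from other tissues.

Put a GFP hairpin in the same vector and inject it at the same dose, with a red co-marker, into animals with reporters for both tissues. Set exposures separately for each tissue on non-red siblings and keep them. Classify each carrier's signals as absent, reduced or unchanged, during the divisions and at L4.

If only the hypodermis dims, express your recoded copy from dpy-7syn1. If both dim, repeat in sid-1 animals first. Seam recovery there implicates transport, whereas continued silencing suggests leaky expression.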